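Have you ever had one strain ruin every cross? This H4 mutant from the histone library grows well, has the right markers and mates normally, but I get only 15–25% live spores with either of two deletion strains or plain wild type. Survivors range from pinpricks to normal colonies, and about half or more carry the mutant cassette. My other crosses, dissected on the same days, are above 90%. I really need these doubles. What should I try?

Your H4 strain has probably become diploid while staying homozygous at MAT. It would mate normally and keep its markers, but every cross would be triploid, giving mostly dead spores and aneuploid survivors of assorted sizes. Good recovery of the cassette argues against the mutation itself killing spores.

1. Measure DNA content by flow cytometry beside known haploid and diploid controls. Peaks at 2C and 4C, with no 1C, would confirm it. Include several colonies from the original library stock, since you may find a haploid you can cross immediately. It could still carry other mutations, so check that its phenotype segregates with the cassette.

2. If all are diploid, amplify the mutant cassette and integrate it into the verified haploid parent. Sequence two or three transformants and check their ploidy, since some histone mutants diploidise repeatedly. With the second H3-H4 locus deleted, retest them beside an identically built wild type, because a library phenotype can vanish or worsen on rebuilding. Use these as the single mutant controls for your doubles.

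3. If they keep diploidising, cover the mutant with a wild-type H3-H4 plasmid during rebuilding and crossing, then lose it at the end. You can also delete your two genes directly in a fresh haploid mutant.

4. If the original proves haploid, suspect chromosome rearrangements or a dominant meiotic effect. Crossing a rebuilt strain separates these, because only the latter will persist.

Don't use the survivors you already have, as even large colonies may carry extra chromosomes. Check ploidy and both histone loci in the finished doubles, and freeze them promptly.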